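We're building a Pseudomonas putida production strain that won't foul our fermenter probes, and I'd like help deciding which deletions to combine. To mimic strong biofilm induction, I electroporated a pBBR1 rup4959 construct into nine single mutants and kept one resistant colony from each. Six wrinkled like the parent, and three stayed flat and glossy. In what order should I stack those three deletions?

Confirm the three before stacking any. Their smoothness could reflect a dead cyclase, because electroporation reportedly rearranges this kind of construct while conjugation does not. Nobody has reported how often, so recover your plasmids and sequence them against the stock.

Cure each mutant by growing it without selection, verify loss, and reintroduce the original by overnight filter mating with an E. coli donor and pRK600 helper. Streak 50 or more exconjugants apiece and inspect after 48 hours at 30°C. Drop candidates that now wrinkle uniformly. Combine only deletions that remain smooth with intact plasmid and wrinkle when complemented.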